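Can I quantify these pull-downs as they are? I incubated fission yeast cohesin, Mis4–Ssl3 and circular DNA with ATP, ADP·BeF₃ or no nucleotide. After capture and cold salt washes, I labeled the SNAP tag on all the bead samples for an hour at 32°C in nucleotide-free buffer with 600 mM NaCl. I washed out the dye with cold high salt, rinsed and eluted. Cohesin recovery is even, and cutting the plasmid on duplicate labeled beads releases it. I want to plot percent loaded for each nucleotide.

Yes. Divide the eluted DNA by the input, correct for the fraction of each that you ran, and multiply by 100. Plot the no-nucleotide background alongside the other two values.

An ADP·BeF₃ sample would normally make me hesitate. When cohesin cannot hydrolyze its nucleotide, it stalls with the loader in a state that already surrounds DNA. That state keeps circles through cold salt washes and loses them on cutting, so it passes for finished loading if the beads have stayed cold throughout.

Your beads, however, spent an hour at 32°C in 600 mM NaCl without nucleotide during labeling. With fission yeast proteins, those conditions release DNA from the stalled complex while fully loaded cohesin largely holds on. The released DNA left when you washed out the dye, so the intermediate was removed before you measured anything.

All samples had the same treatment, protein recovery matches, and the surviving DNA passes your topology test. You need no further incubation or correction, so go ahead with the plot.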